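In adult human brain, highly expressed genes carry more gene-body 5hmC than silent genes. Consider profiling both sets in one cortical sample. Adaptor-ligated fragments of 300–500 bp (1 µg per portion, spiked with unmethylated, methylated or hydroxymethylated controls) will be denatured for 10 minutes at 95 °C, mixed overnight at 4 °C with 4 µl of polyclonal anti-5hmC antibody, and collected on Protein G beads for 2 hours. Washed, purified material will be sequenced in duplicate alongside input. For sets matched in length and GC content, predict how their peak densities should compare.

The antibody binds 5hmC in single-stranded DNA, so fragments carrying more of the mark are recovered more efficiently and form peaks over input. The spikes check that recovery favours 5hmC over methylated and unmethylated DNA. Could sequence composition create a difference by itself? It would have to favour one gene set substantially, but these sets are matched in length and GC content, share the same precipitation and are compared with input. Cortex is also rich in 5hmC, giving ample specific signal. The highly expressed genes should therefore show more peaks per kilobase across their bodies than the silent genes, with the same ordering in both duplicates.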